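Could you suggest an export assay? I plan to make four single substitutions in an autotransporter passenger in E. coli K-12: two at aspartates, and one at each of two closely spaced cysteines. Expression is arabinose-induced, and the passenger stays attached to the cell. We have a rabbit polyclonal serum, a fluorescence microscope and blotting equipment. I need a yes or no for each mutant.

Your mutations could change the shape of the very thing you need to detect. Antibodies count only the sites they can reach, so obstruction reads as loss. The immune receptor Siglec-1, for example, grips sugars on its own cell and is consequently undercounted even by one tightly binding antibody.

For you, any obstruction would probably come from the passenger's own fold, and would turn a successful exporter into an apparent failure. Replacing either cysteine of a close pair can abolish polyclonal staining of fixed cells although the protein is exported, works and blots normally with that serum. How often this happens is unknown.

Trust bright cells, but test dark ones independently of those epitopes. Treat intact, unfixed cells at 10^9 per mL with 20 µg/mL proteinase K at 37°C, for a time that removes wild-type passenger and spares a protease-sensitive periplasmic control. Stop digestion and blot with your serum beside untreated cells. A vanishing band indicates export. Ideally, confirm by staining a triple FLAG tag placed away from the substitutions.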